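Why does blocking something so often seem to change nothing? In Yersinia bacteria, a reporter gene can announce that protein export has stopped. Compounds that merely slow export go unannounced, probably because the feedback controlling the reporter needs a near shutdown.

In sea urchin embryos, halting production of the signalling protein β-catenin slightly late still lets the skeleton genes that need it turn on. The first minutes' supply is enough. Both outcomes look healthy on a reduced ration.

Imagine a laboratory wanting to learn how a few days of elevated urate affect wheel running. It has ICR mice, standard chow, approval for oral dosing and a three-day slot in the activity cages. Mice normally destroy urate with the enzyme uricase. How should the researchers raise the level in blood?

The tempting answer is a generous oral dose of the inhibitor oxonic acid, scaled from injections. But urate disposal can probably manage on a reduced ration too, leaving the runners with no excess to respond to. Blocking earlier, the embryologist's fix, need not eliminate that leftover activity.

In such mice, 1.5 g/kg twice daily for one to three days can leave urate virtually unchanged four hours after dosing. Experience differs among laboratories: Kunming mice can respond to 250 mg/kg daily for a week, though with injured kidneys.

With three days available, try adding 1.5 g/kg inosine, which the body converts to urate, to each dose. Expect only about 120 µM, low-normal for a person. Check first against saline and each compound alone, sampling at one, two, four and eight hours.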